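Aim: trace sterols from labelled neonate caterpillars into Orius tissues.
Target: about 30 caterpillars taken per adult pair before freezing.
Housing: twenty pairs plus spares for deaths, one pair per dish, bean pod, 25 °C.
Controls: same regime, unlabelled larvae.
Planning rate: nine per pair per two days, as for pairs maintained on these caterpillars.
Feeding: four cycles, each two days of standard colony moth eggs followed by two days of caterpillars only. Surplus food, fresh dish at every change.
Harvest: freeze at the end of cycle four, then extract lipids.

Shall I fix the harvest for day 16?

Four caterpillar periods at nine per pair give 36 caterpillars, so the target of 30 is met only if pairs average at least 7.5 per period. A fall of one sixth from the planning rate uses up the whole margin.

That rate comes from pairs maintained on caterpillars, whereas these pairs will enter every caterpillar period after two days of surplus moth eggs. Eggs are rich, defenceless food for Orius. A bug that has just fed freely on them starts with a full gut and good reserves, and has less reason to attack a moving larva. Hunger will return, but the window is only two days long, and the eggs restore those reserves in every cycle. For illustration, losing half a day of feeding at each switch would reduce the total to 27, and losing a full day would reduce it to 18. Egg-laying females may regain their appetite quickly, so the size of the loss is uncertain, but the planning rate makes no allowance for it.

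The other obvious threats are covered. Fresh dishes prevent leftover eggs from competing with the caterpillars, surplus prey rules out depletion, and spares absorb deaths. The unlabelled controls share the regime, so the comparison remains fair, although they would share any shortfall too. None of these provisions removes the effect of the previous meal, and once the bugs are frozen, low intake cannot be corrected.

Since the target is a number of prey, the harvest can be tied directly to that number. Offer a known number of larvae and count the fed-upon carcasses at the dish changes already scheduled. If the cumulative mean is about 30 per pair after cycle four, freeze then. If it falls short, continue labelled and control pairs through further whole cycles until it is reached, with enough larvae scheduled to run to about day 24.

Day 16 should therefore be entered as the earliest likely harvest, with the actual date set by the count.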